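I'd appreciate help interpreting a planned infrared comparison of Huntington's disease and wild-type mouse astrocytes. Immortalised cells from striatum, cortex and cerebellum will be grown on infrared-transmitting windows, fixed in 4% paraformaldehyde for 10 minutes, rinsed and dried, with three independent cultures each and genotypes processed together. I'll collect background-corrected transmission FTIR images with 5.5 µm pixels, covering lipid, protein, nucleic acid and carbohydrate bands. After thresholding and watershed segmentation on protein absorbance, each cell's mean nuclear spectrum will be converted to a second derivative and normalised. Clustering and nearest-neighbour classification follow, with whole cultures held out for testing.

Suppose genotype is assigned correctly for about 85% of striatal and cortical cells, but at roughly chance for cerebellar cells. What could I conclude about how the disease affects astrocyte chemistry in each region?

The first consideration is how much of each cell enters the analysis. A nucleus roughly 10–15 µm across covers only three to six pixels, whereas a spread astrocyte roughly 40–60 µm across covers 40–90. Optical resolution is roughly 3–10 µm across these bands, so the nuclear spectrum includes some neighbouring cytoplasm, as well as that above and below it. Even so, the mask discards around 90% of the cell's area and probably over half its dry mass. That includes much of the membrane, lipid droplets, mitochondria and glycogen, where metabolic effects of mutant huntingtin could well appear. If only a fifth of the sampled material were cytoplasmic, a 10% change there could shrink to about 2% in a shared band, plausibly within culture variation. Normalisation also removes differences in total amount.

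Saturation is unlikely to hide anything. A dried nucleus around a micrometre thick should give an amide I absorbance of roughly 0.1–0.3, comfortably within the linear range.

The positive results have a different limitation. If each genotype and region is represented by one immortalised line, held-out cultures share that line's history. Immortalisation and drift can change ploidy and cell-cycle distribution, and DNA content doubles through the cycle. These effects could readily match a disease effect of a few percent.

The supported conclusion is that the striatal and cortical lines differ reproducibly between genotypes in their fixed, nucleus-centred spectra, while this method detects no difference between the cerebellar lines. It would not show that cerebellar astrocytes are chemically spared, and 85% accuracy does not measure the size of a chemical change. The same images should be reanalysed with whole-cell and cytoplasmic masks, inspecting difference spectra, particularly in the lipid bands. Attributing the differences to disease also requires independently derived lines or primary astrocytes.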